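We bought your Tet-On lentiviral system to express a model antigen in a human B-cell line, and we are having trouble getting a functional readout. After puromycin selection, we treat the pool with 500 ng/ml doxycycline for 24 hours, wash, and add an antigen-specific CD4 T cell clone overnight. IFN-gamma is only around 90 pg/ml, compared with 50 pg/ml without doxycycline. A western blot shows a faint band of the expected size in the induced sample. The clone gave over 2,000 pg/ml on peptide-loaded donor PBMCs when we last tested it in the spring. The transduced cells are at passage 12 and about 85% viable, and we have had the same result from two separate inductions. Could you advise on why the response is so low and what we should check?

The most likely cause is that too little antigen is reaching the class II pathway. Expression looks weak, 24 hours is short, and cytosolic or nuclear proteins are often poorly presented to CD4 cells. Class II can draw slowly on accumulated protein, so a stable nuclear antigen may take about two days to be recognised and a week or more to plateau.

First, pulse your transduced cells with 1 to 5 µM peptide for an hour, wash and add the clone. Run peptide-loaded donor PBMCs alongside, then follow the result:

1. If both respond well, improve antigen supply. Try 100, 500 and 1,000 ng/ml doxycycline for two, four and seven days, or longer if recognition is still rising, refreshing it every 48 hours and keeping it in the co-culture. Check expression by intracellular staining, as a faint band can mean that only a few cells induce. If so, use an earlier passage or screen subclones.
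2. If only the PBMCs work, the line may lack the restricting allele or have little surface class II. Confirm its HLA type and stain for DR, DQ or DP as appropriate, then change lines or introduce the allele.
3. If neither works, the clone has probably declined since spring. Thaw an early vial and use it about 10 to 14 days after restimulation.

If peptide works but longer, stronger induction does not, fuse the antigen to an invariant chain or LAMP-1 targeting signal. This usually improves presentation considerably, although it is unsuitable if you are studying the antigen's natural processing route.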